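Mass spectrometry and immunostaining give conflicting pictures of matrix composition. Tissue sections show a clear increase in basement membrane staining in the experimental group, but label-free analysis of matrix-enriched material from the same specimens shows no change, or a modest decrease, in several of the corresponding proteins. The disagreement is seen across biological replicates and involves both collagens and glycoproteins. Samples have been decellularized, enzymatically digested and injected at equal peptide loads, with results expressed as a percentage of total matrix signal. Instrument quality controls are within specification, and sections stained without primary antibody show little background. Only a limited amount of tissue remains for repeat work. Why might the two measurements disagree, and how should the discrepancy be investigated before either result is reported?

The likeliest explanation is normalization. Equal peptide loads and percentages of matrix signal measure composition, whereas staining reflects local amount. If total matrix increases, especially fibrillar collagen, basement membrane proteins can rise per unit tissue while their share stays flat or falls.

Check this first without using tissue. See whether collagens I and III gained share, then scale each protein's fraction by total peptide yield per milligram of starting tissue, if recorded. An increase after scaling would largely reconcile the results.

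Next comes unequal recovery. Decellularization can strip basement membrane proteins, while increased crosslinking can leave them undigested. Analyze any saved washes and pellets, including collagenase supernatants if that enzyme was used. Losses into washes call for gentler extraction, and a resistant pellet for stronger denaturation and longer digestion.

The staining could also reflect better epitope access or more vessels, which omitting the primary antibody doesn't test. Score existing images blind at matched, unsaturated settings, separating stained area from intensity per structure, and confirm with an antibody to another epitope.

If doubt remains, digest a few adjacent sections of measured area and thickness without decellularization, and run targeted MS, ideally with labeled peptides, normalized to tissue volume. Electron microscopy is better if the claim is thickening. Until then, report the findings separately as staining and relative composition.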